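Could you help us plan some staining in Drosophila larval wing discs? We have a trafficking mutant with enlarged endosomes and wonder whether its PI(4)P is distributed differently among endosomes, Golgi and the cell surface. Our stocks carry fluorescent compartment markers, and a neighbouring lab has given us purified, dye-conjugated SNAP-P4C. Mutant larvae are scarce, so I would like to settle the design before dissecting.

Put every disc through a single saponin protocol. You may have seen digitonin prescribed for Golgi PI(4)P, but that advice concerns antibodies. Your probe can show all three pools in one cell, and a second preparation would waste larvae and separate the measurements you want to compare.

1. Apply 4% paraformaldehyde and 0.2% glutaraldehyde in PBS, prewarmed to 37°C, for 20 minutes on the bench.
2. Rinse twice, then give 20 minutes in 50 mM ammonium chloride.
3. Chill in 10 mM PIPES, 10 mM NaCl, 1 mM MgCl₂, pH 7.2.
4. Incubate on ice for 45–60 minutes in this buffer plus 500 nM probe, 5% BSA and 0.5% saponin.
5. Wash cold three times. Refix in 2% paraformaldehyde for 10 minutes each on ice and at room temperature, then quench, rinse and mount.

Thin tissue can be stained, but support for simultaneous detection is largely qualitative and from HeLa cells. Pilot wild-type discs first, checking overlap with each marker at several depths. Then compare background-subtracted compartment ratios between genotypes, treating them as relative values.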